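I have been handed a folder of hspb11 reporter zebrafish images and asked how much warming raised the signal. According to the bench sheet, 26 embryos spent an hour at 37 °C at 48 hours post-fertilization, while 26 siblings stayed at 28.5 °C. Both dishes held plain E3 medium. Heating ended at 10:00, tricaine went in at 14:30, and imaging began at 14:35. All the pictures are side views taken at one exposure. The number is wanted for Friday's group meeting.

Before I calculate anything, I want to know whether these fish could move while they were warm. Mild heat appears to turn this reporter on by making the muscles work harder, so tricaine during just the heating hour can erase the response. Had that happened, I would ask for a repeat with heated and unheated groups, each with and without anesthetic.

The sheet settles it. They were heated in plain E3 and first met tricaine four and a half hours afterward. That is the right order, and the pictures fall within the usual readout window of four to five hours. The ordinary comparison will do.

I'll outline the same trunk region in every embryo, taking muscle and notochord together, and subtract the background. Then I'll divide the mean of the heated embryos by the mean of their unheated siblings. Friday's slide will show the individual values and that ratio with a confidence interval, labeled as fold induction after one hour at 37 °C. I don't need any more embryos.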